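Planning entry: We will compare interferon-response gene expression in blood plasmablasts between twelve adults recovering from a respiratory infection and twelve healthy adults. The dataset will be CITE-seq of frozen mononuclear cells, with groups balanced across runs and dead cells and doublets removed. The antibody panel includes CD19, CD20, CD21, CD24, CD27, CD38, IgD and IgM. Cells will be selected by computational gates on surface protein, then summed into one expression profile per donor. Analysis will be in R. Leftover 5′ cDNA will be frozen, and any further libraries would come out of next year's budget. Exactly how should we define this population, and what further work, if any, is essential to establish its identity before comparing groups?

Picture a cell from each group travelling from the donor's arm to the final profile. Both are frozen, stained and sequenced in balanced runs, so processing should not separate them. Their starting numbers may differ considerably, however. Plasmablasts expand after infection but are scarce in healthy blood, and they tolerate freezing poorly. A few wrongly admitted cells could therefore matter much more in a healthy donor's profile.

What might slip in? Activated T cells can carry CD27 and CD38, but lack CD19. Transitional B cells have plenty of CD38, but also CD20, CD24 and IgD. Interferon can raise CD38 on memory B cells, yet these generally keep CD20. The panel separates all of them, provided we allow for the dimmer CD19 of plasmablasts. Excluding IgM would discard real plasmablasts, and CD21 adds little.

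Both groups could also share an error, because background antibody counts can make a non-B cell look weakly CD19 positive. Fortunately, each cell's RNA gives independent evidence. Plasmablasts have an unmistakable antibody-secreting programme, which we can check without selecting on the interferon genes we want to compare.

Would receptor sequencing from the leftover cDNA add anything essential? It would describe clones and mutations, but a plasmablast need not be expanded or mutated, and you are not claiming that these cells recognise the pathogen. That cDNA can stay frozen.

Gate all donors identically on normalised protein as CD19 dim-to-positive, CD20 low or negative, CD27 high, CD38 very high, CD24 negative and IgD negative. In the existing RNA, confirm that each donor's gated cells express MZB1, XBP1 and JCHAIN without T-cell, NK or monocyte programmes. Because sparse profiles are a risk, set a minimum beforehand, say twenty cells per donor. I am confident that establishing identity needs no further libraries.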